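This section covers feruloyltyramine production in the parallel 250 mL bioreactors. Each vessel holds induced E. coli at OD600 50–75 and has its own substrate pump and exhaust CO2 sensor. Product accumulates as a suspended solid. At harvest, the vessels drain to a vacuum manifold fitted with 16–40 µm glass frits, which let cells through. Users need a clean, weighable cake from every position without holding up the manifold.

1. Add no seed crystals or old cake. Although seeding is standard crystallization practice, here it can clog frits without raising titer or preventing the respiration dip.
2. Use defined salts at pH 7 and 22–28 °C, so that only the product precipitates. Feed about 5 mM/h ferulic acid with 10% excess tyramine, since doubling the rate can collapse metabolism.
3. Let dissolved product reach roughly 1.4–2 mM. It nucleates unaided and falls to about 0.2 mM.
4. Expect CO2 output to halve and recover within about five hours. A lasting drop with accumulating substrate means failing metabolism, so slow the feed if early, or harvest if late.
5. Filter on harvest day, because storage beyond two days at 4 °C impairs flow.
6. Wash once or twice with about 10 mL of 2% HCl and dry. Check filtrate loss and mass purity, since HPLC area misses salts and cell debris.

The evidence against seeding is sparse. If unseeded vessels filter badly, test seeds beside an unseeded control and compare filtration time and recovery.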